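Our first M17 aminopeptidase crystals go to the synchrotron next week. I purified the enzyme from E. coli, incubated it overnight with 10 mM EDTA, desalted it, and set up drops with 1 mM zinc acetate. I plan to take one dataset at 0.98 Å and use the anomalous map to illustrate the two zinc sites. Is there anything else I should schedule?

Yes, add a dataset at 1.305 Å, past the zinc edge, from the same crystal. Despite your treatment, both sites could carry manganese from the bacteria, and it would light up your planned map too. Calculate the two anomalous maps with identical phases and resolution limits. Zinc peaks should shrink by about four fifths at 1.305 Å, while manganese peaks should grow by over half. Because growth alone cannot name the metal, also schedule fluorescence after back-soaking, checking 5.90 keV for manganese and 8.64 keV for zinc. Let these results decide what you refine.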